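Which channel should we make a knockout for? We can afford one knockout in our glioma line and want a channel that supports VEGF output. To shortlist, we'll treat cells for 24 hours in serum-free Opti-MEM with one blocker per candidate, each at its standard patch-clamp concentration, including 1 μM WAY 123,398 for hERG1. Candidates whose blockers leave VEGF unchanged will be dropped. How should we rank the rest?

Your concentrations come from recording saline, but your screen runs in culture medium. That could eliminate your best candidate before ranking starts. WAY at 1 μM blocks about 90% of hERG1 current in saline and far less after only 15 minutes in Opti-MEM at 37°C, even with no serum present. It can leave VEGF apparently unchanged where a higher dose lowers it. The loss of block is known for this drug on hERG1 in HEK cells. Your other blockers may or may not share it, so check each one.

1. Make up the standard concentration and a higher one. For WAY, 40 μM is a useful upper dose because it still blocks strongly after a day with cells. Don't apply that fortyfold step to the whole panel.
2. Prepare each dose fresh in saline, in Opti-MEM held at 37°C for 15 minutes, and in Opti-MEM left on cells for 24 hours.
3. Apply these to voltage-clamped cells expressing the relevant channel. For hERG1, step to 0 mV for 10 seconds and read the tail at −120 mV.
4. Calculate percentage block against the corresponding drug-free saline or medium, so that the medium's own effect isn't counted as drug action.
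5. Retain any standard dose that keeps its block. For the others, measure VEGF across a series extending to a dose that still blocks, and look for secretion to track block.
6. Control for lost selectivity, since concentrated hERG blockers also inhibit EAG channels. Test a line lacking the target but expressing its relatives, including at the top dose. Try a second blocker, count cells and assay another secreted protein.

Rank candidates by the VEGF reduction at doses with verified block and clean controls. Any candidate with unchanged VEGF and unverified block stays on the list as unresolved.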